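In some renal carcinoma lines grown in DMEM, 4–6 hours of rotenone plus antimycin A barely raises MitoSOX fluorescence while glucose is present. The same inhibitors in glucose-free medium give a large increase, although glucose withdrawal alone does little. The usual positive control is to add these inhibitors to normal medium, where a flat signal could lead you to discard good dye or a working assay. Results differ between labs, so check the pattern in your own cells.

The extra signal depends on mitochondrial superoxide: in at least one line, overexpressing the mitochondrial superoxide dismutase SOD2 nearly abolishes it. Why glucose keeps the signal low is unproven. It might support antioxidant defenses, or it might change how cells take up and report the dye. A flat signal therefore does not establish that superoxide is absent.

For a positive control at this time point, give 0.5 µM rotenone plus 100 µM antimycin A for 4–6 hours in glucose-free medium. That antimycin dose is unusually high, and the pattern is unproven at other doses. A workable readout is to stain afterward with 5 µM MitoSOX for 30 minutes, wash with PBS and analyze by flow cytometry. Glucose withdrawal alone kills cells with high levels of the cystine transporter SLC7A11 within this window, so exclude dead cells with a viability dye. Choose one whose fluorescence does not overlap with MitoSOX, which rules out propidium iodide.

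On your first run, treat cells with vehicle or the inhibitors for 4 hours, each with and without glucose in otherwise identical medium. Compare median MitoSOX fluorescence in live cells, judging the inhibitors against vehicle in the same medium. If the inhibitors give a clear shift with glucose present, keep your normal medium. If they give a clear shift only without glucose, keep the glucose-free version as your positive control.

In these renal lines, the pattern holds with both low and high SLC7A11. The weak effect of glucose withdrawal alone does not carry over to total reactive oxygen species read with H2DCFDA, which rise in glucose-starved SLC7A11-high cells without any inhibitors. Whether the MitoSOX pattern extends to other cell types, even highly glycolytic ones, or to other media or brief treatments is unproven. In those settings, let the four-condition comparison choose your medium. For a 4–6 hour positive control in renal carcinoma cells, start with glucose-free medium, and run the comparison before blaming the dye.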